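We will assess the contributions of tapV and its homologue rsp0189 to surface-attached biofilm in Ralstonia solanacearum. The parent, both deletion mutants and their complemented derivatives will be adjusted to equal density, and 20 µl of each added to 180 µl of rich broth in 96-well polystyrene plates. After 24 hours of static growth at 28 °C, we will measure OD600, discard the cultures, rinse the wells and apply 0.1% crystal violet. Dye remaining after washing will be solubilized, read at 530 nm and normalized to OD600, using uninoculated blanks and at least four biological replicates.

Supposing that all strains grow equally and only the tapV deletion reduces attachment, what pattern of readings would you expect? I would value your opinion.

Crystal violet reports whatever stainable material survives rinsing, including cells, matrix and the plastic itself. Your uninoculated blanks cover dye held by the plastic and broth residue. Settled cells or loose exopolysaccharide could add signal, but they would have to survive washing in amounts comparable to the biofilm to hide an attachment defect. That is unlikely with consistent rinsing, and a strain that could not attach at all should read near the blank.

I also considered the denominator, since a poorly attaching strain leaves more cells in suspension and might give a slightly higher OD600. Attached cells are usually a small share of a rich-broth culture, so with equal growth this should be minor, and it would slightly enlarge a real defect without creating one.

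I would expect similar OD600 values throughout, with lower A530 and A530/OD600 for the tapV deletion alone. It will probably remain above the blank, since attachment is reduced rather than abolished. The rsp0189 deletion and both complemented strains should read close to the parent. That pattern would support a contribution from tapV to surface-attached biofilm, with no detectable requirement for rsp0189 under these conditions.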